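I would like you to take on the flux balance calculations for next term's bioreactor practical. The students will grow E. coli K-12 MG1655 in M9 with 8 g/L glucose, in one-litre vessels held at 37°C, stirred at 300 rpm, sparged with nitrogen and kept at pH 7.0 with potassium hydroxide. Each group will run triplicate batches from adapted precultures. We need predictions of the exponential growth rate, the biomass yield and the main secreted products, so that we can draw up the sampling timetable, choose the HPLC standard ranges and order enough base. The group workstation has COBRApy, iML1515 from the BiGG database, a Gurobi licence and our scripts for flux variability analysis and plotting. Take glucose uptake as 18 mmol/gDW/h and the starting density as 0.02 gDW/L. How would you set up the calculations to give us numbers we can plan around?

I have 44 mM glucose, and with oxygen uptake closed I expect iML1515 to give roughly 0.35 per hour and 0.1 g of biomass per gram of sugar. Which parameters behind that estimate were fitted under conditions unlike ours? ATP maintenance was fitted to aerobic cultures, so it absorbs any error in the assumed respiratory yield. That justifies suspicion, but the direction and size come only from limited experimental evidence in E. coli. Fermenting cells tend to need about 20 mmol ATP/gDW/h in total, almost regardless of growth rate, so the default probably underpredicts growth by a third to a half.

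I would therefore set growth-associated maintenance near zero, keeping the ATP used as a building block, and put the maintenance reaction's lower bound at 20, varying both for sensitivity. Parsimonious FBA and batch integration should then give roughly 0.5 to 0.7 per hour and 0.15 to 0.2 g/g, with glucose gone in six to eight hours. Half-hourly samples, standards to 100 mM formate and 50 mM acetate and ethanol, and 0.2 mol KOH per vessel should suffice. Laboratories disagree about this correction, so I would check growth and products in one pilot batch before fixing the timetable.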